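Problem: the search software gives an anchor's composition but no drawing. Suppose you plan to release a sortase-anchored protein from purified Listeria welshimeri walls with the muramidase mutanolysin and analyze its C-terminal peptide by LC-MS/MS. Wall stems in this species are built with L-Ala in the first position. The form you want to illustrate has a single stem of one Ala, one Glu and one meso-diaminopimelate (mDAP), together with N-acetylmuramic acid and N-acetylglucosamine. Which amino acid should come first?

A precursor mass gives a stem's composition, and the order has to come from other evidence. This matters for sugar-free stems, where an untrimmed tripeptide and a tetrapeptide lacking its first alanine both add 372.164 Da. The trimmed form is the main anchor on a protein released from intact C. difficile by the catalytic domain of CD27L, although that enzyme is a presumed amidase. The finding is limited to one overexpressed, tagged protein in one strain, but it is good reason to fragment such stems before drawing them.

Your stem still carries its muramic acid, which supplies the other evidence. The sugar is attached through the first residue, and in this species that is L-Ala. Any cut that removed L-Ala from this stem would have removed the sugars with it. With only one stem present, there is also no second, sugar-free stem to account for. The routine assignment therefore applies.

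1. Calculate the mass of the protein's C-terminal peptide, ending at the sorting-motif threonine.

2. Add the disaccharide tripeptide, subtracting water for the bond to the protein. Allow for reduction of the muramic acid if your preparation includes it.

3. Check the charge state, monoisotopic peak and mass error against your normal criteria.

4. Confirm the peptide's identity from its b and y ions, and check for the usual sugar losses, such as 203.079 Da for N-acetylglucosamine.

5. Place the single alanine next to the muramic acid, followed by Glu and then mDAP, with the protein joined through mDAP. State in the legend that stereochemistry is inferred from known wall chemistry.

This form needs no additional experiment to distinguish stem orders. Draw it with L-Ala first.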